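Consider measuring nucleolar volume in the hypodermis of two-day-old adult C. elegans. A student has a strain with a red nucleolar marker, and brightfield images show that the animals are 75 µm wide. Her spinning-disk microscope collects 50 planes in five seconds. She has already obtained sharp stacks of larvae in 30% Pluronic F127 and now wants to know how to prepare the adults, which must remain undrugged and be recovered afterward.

The deciding quantity is compression, calculated as 1 − (spacer diameter / uncompressed worm diameter). Adults need about 0.5–0.6 before friction and gel together hold them.

Reusing the larval preparation would let each nucleolus travel some 120 µm per stack. Spacers of 40 µm give 0.47, which sounds close, yet typically permit over 20 µm of travel, several times a nucleolus's width. Spacers of 30 µm give 0.60 and reduce body movement to a micron or two.

The student should therefore suspend 30 µm polystyrene beads in 30% w/v F127 at 4°C. She applies this to a coverslip and around ten worms in 10 µL of buffer, presses down to one bead layer within two minutes, and lets the slide warm. Adults generally recover well if washed free within ten minutes.

Nucleoli may still shift a few microns and need registration. As other laboratories have had uneven success, she should confirm the restraint with repeated stacks and check recovered worms against unmounted siblings.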